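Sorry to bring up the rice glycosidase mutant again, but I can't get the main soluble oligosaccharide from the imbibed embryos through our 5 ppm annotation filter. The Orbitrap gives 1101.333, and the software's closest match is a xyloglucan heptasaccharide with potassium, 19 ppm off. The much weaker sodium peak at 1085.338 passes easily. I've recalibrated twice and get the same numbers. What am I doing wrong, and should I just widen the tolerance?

Keep the tolerance. Your calibration is fine, but the assignment is probably wrong: 1101.333 fits the sodium adduct of the heptasaccharide plus one oxygen (+15.995), whereas potassium would give 1101.312. Free xyloglucan oligosaccharides can accumulate in oxidized form in germinating seeds lacking α-xylosidase, though this needs confirming in your mutant. My best bet is that the reducing end is oxidized to an aldonic acid.

1. Add the oxidized form to your search, and look for its deprotonated ion at 1077.336 by negative-mode LC-MS, which avoids the metal ambiguity.
2. Run MS/MS on that ion. A cross-ring loss of 136 Da (giving 941) instead of the usual 120 places the extra oxygen on the reducing-end glucose.
3. Treat an aliquot with sodium borohydride. A reducing sugar gains 2.016, while the free aldonic acid stays unchanged.

Before calling it biological, spike the ordinary heptasaccharide into wild-type tissue at extraction to check that your workup doesn't oxidize it.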